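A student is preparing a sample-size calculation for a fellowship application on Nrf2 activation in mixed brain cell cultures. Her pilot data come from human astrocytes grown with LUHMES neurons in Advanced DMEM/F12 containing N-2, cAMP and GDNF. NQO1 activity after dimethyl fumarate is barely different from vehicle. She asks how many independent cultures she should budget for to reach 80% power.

**Why should the calculation wait?** Her medium can drive basal astrocytic Nrf2 to a ceiling, leaving essentially no induction to detect at any sample size.

**What should she change first?** She should try Neurobasal/B-27, since omitting cAMP, GDNF or neurons does not prevent the rise. Using astrocytes alone, she should compare both media against maintenance medium, with and without drug, seeking an unraised baseline and a preserved response.

**Which numbers belong in the calculation?** She needs the effect and variance from new co-cultures with confirmed differentiation, because success in astrocytes alone may not carry over.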